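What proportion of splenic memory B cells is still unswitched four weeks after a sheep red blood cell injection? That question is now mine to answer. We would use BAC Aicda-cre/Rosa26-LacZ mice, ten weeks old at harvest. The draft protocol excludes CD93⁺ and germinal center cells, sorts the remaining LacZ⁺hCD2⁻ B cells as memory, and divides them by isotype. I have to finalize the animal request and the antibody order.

The unswitched count is the vulnerable number, because any labeled naive cell would land in it. Young unimmunized mice of this line have about the same labeling frequency in splenic transitional T2 cells as in mature B cells. Early labeling therefore likely contributes to the mature pool despite our CD93 exclusion, although how much is unsettled.

The picture differs among laboratories, and our animals will be slightly older than the seven to eight weeks at which the effect is known. I'll request three unimmunized ten-week-olds and a Cre-negative littermate for setting the gate. In those I'll measure labeling in CD93⁺ T2 cells, germinal center cells and mature hCD2⁻ non-germinal-center cells.

With almost no T2 labeling and good germinal center labeling, the draft is reasonable. With T2 labeling approaching the mature level, I'll need further evidence of memory. I'd start by accepting labeled IgG⁺ or IgA⁺ cells, and labeled IgM⁺ cells only if they fall outside the marginal zone gate and carry CD73, CD80 or PD-L2. That may drop genuine IgM memory, so I'd report the proportion as specific to this definition. All three marker antibodies go on the order.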